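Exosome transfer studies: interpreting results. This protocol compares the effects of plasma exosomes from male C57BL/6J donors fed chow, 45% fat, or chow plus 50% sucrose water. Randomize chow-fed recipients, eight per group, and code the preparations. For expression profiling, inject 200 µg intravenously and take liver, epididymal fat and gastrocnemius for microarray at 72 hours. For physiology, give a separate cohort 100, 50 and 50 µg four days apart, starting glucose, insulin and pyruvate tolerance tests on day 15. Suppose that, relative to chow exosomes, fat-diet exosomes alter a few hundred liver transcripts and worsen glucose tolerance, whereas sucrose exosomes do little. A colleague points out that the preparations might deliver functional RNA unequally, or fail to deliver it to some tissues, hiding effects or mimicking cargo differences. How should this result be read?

Your colleague's concern would matter most if something in the handling disabled one preparation selectively. No dye, transfection reagent or loading step is described that might alter the vesicles, and common buffers, tubes and injection procedures should affect all groups similarly. Intravenous vesicles also reach the liver readily. General delivery failure could hardly explain both altered liver transcripts and worse glucose tolerance in separate randomized cohorts. If diet itself changes uptake, that is part of the biological difference being tested, although it limits claims about RNA cargo and makes negative results in fat and muscle less informative.

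The isolation step may also retain lipoproteins and plasma proteins. At these doses, their lipid is trivial nutritionally beside daily food intake, and an acute carryover effect is unlikely to persist until testing about a week after the last injection. A potent co-isolated signal remains possible, but nothing here specifically points to one.

I would accept the result as showing that, at the doses given, exosome preparations from fat-fed donors alter liver expression and impair glucose tolerance relative to chow preparations, while sucrose preparations do little on this schedule. That conclusion does not require equal RNA delivery. Attributing the effect to particular RNAs would require uptake measurements and inhibition of the candidates.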